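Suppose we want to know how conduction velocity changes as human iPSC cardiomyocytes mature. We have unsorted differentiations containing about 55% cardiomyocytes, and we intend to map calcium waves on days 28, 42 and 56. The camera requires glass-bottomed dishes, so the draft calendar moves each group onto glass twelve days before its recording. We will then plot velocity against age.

Start from what produces a measured velocity. A wave must cross both cells and the connections they rebuilt after dissociation. Velocity therefore depends on mapping age M, dissociation age D and recovery time R, where

M = D + R.

Fixing R at 12 makes D equal to 16, 30 and 44. However, unsorted cultures can lose much of their capacity to rebuild a continuous sheet near day 20. The older groups may therefore conduct poorly because of when they were lifted, hiding any gain from maturation.

Two constraints follow. Good reconnection calls for 12 ≤ D ≤ 18, with coordinated beating already present. Conduction takes about a week to return, so allow R ≥ 10. To compare ages, hold D constant and let R vary.

Choosing D = 15 gives R = 13, 27 and 41. Thus, plate every dish on day 15 and leave it until its recording. At each age, require unbroken waves and 1:1 capture at 60 and 100 bpm, and compare velocity with undissociated siblings.

The limit on D is empirical and thinly tested. Check it in your line using D = 14, 18 and 24 at a single M.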